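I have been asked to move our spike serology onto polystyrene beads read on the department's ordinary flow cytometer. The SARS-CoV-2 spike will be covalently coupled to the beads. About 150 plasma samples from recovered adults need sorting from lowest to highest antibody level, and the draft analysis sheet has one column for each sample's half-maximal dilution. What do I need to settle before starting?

That column needs checking. On Luminex with anti-His-captured spike, EC50 agrees poorly with independent quantitative results, while single-dilution signal and area under the curve (AUC) agree well. The likely reason is that plateaus vary enormously and a midpoint ignores height. My instrument and coupling are different, so I need to see whether this carries over.

I'll titrate about 20 weak to strong samples in duplicate, using eight fourfold dilutions from 1/25, with antigen-free beads in every well and a titrated positive pool on each plate. I'll overlay the curves without rescaling, since normalizing would hide the height differences.

For each sample I'll calculate EC50, log(spike signal / empty-bead signal) at 1/100, and background-subtracted AUC over one shared log-dilution range. I'll compare each with an independent quantitative assay by Spearman correlation, excluding poor fits and points where excess antibody suppresses signal.

EC50 can stay if the curves merely shift sideways under one plateau or its clean fits agree well. I'll book the pilot first and run the remaining samples with the simplest readout that tracks the independent assay.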